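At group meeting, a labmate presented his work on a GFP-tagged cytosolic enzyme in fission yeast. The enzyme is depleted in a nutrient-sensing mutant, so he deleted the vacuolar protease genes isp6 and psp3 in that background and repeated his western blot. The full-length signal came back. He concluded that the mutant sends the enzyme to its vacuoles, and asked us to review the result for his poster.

Find out where the restored enzyme sits, by measuring GFP inside and outside stained vacuoles. His blot cannot distinguish blocked digestion from indirect stabilization, which might follow if protease loss changes nutrient signaling. That explanation is speculative, particularly in this species.

He should also check the protease-competent mutant for vacuolar fluorescence and free GFP around 27 kDa, and compare band mobility with and without phosphatase. Less phosphorylation after rescue would hint at an altered trigger.

His conclusion needs vacuolar accumulation and protease-dependent GFP release. If the enzyme stays cytoplasmic, the poster should leave its degradation site open.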